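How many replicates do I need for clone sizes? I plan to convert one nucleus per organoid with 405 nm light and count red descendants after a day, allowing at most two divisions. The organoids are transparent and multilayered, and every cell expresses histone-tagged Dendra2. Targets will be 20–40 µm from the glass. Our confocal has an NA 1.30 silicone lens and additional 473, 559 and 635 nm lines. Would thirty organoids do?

Most people would ask about the label being diluted, but two divisions should leave a well-converted histone signal readable. What matters more is that you are selecting one object from a stack with a beam that crosses the whole stack. When one kind of light is sufficient for a reaction, the reaction also happens before and beyond the focus. The pinhole hides those regions without shielding them.

I therefore suspect that your 405 nm exposure will create several founders. Their offspring would be counted as one clone, inflating the apparent proliferation, and more organoids would only make the wrong mean more precise.

Establish single founders before choosing a number. Try primed conversion, which works on an unmodified confocal with a lens like yours and needs nothing to separate the beams. Run 473 nm at 2–4 µW together with 635 nm at 1–2 mW, both measured at the sample. Scan a 4–5 µm circle within the nucleus at about 2 µs per pixel, for several seconds to a minute. In gels, conversion stays within roughly 4–8 µm axially, probably because both colours are required.

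Organoids may behave differently, so run a pilot with an immediate z-stack of each. Side views should show exactly one red nucleus. Set your sample size from the variation among those verified clones, and add enough organoids to cover the fraction that you reject.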